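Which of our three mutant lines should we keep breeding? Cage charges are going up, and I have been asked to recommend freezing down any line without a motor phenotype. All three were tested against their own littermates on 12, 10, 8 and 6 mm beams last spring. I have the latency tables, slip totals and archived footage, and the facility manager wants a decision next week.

Retiring a line means trusting a negative result, and latency can't support that alone. Mildly uncoordinated mice sometimes haul themselves along as fast as controls walk, so I could shelve the very phenotype we want.

I'll hide the genotypes and sort all the footage into walks (stepping on top, belly raised), crawls (belly dragging or sides gripped) and failures (falls, jumps, rescues). Each animal gets a walking fraction, with every attempt in its denominator. Within each line, I'll compare how many mutants and littermates walked most trials, using Fisher's exact test per beam at 0.05/4. Times and slips go alongside, split by style. All four beams matter, since the gap could lie only at 10 and 8 mm, or only at 6 mm.

Fast crawling isn't a consistent finding across labs, so I'll check crawl times against walk times on matching beams for each line.

A line with excess crawling stays for weight, wire hang and ladder checks. I'll mark one as having no detected impairment only if style, failures, slips and times all resemble controls on demanding beams.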